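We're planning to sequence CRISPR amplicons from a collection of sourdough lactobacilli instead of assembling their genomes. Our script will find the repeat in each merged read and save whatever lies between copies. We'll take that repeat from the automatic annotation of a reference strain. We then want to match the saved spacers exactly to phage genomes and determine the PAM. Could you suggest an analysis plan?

The detail that catches my eye is that one automatically annotated repeat will define every spacer in your collection. If it is eight bases short, your script will leave those bases on every query, however deeply you sequence. Exact matching can then discard real targets. When the leftover bases face the PAM, the motif also lies inside the presumed target, where flank extraction won't see it.

Such a truncated repeat is on record in CRISPRCasdb for a cluster of short type I-B arrays in Leptospira interrogans serovar Lai. Whether it is common in other annotations is unknown, so test yours before the full run.

1. Extract a first batch of spacers and separate them by repeat family.

2. Turn them all in the same direction and collapse copies, including obvious sequencing variants. Otherwise one abundant spacer can make its own ends look universal.

3. Display the distinct spacers flush left and then flush right. Look for a run of bases at either edge that nearly all share. Give this the most attention, because consistent cutting across samples only reflects your use of one repeat.

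4. Align that repeat and its reverse complement with a characterized relative, if one exists. A shared run that completes the relative's repeat is especially convincing. Use this alignment to judge any family with just one or two spacers.

5. Accept the original repeat if it is complete and both spacer edges vary. A lone shared base beside a complete repeat should also stay, since it can be real spacer sequence.

6. If you find a shared run, add it to the adjoining end of the script's repeat and extract again. In the reference annotation, move it out of each spacer and extend the one outer repeat that receives nothing by an equal amount. The grounds for this are a restored repeat, as the payoff against uncorrected searching is still unproven.

7. Process all the reads with the verified repeat, search the phages, and read the PAM from flanks measured at those boundaries.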